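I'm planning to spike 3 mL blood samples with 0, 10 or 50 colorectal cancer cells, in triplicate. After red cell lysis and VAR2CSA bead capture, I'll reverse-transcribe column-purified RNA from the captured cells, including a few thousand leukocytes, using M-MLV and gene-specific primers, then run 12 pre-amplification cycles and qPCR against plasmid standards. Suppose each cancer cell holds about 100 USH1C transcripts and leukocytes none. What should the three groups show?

I begin with the inputs: 0, roughly 1,000 and roughly 5,000 USH1C transcripts per tube. Even if only a tenth survived capture, extraction and reverse transcription, the spiked samples would supply about 100 and 500 cDNA copies. That is ample for pre-amplification and qPCR, provided a good share of the material is carried forward.

Could leukocyte RNA suppress reverse transcription and hide those copies? A few thousand leukocytes contribute roughly a few nanograms to a few tens of nanograms, whereas M-MLV reactions routinely handle a microgram. I would need far more background for competition to matter, particularly with gene-specific primers, and this little may even help as carrier. Lysis, washing and the column should remove most haem. The background is also similar in every tube, so a modest effect would cancel between the spiked groups.

What doesn't cancel is the difference between samples and plasmid standards. Plasmid never goes through cell capture, RNA extraction or reverse transcription, so the curve cannot correct for those losses. It reports cDNA equivalents, which will probably fall below the nominal transcript numbers. The standards should also go through the same 12 cycles, or I must allow for up to 4,096-fold amplification. These factors change the absolute scale, but should affect the 10-cell and 50-cell samples about equally.

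I therefore expect the unspiked samples to show no specific signal, both spiked groups to be clearly positive, and the 50-cell group to give about five times the signal of the 10-cell group, roughly 2.3 cycles earlier. The 10-cell triplicates will scatter more because so few cells are delivered and captured. After accounting for pre-amplification and aliquots, the counts should be some fraction of 1,000 and 5,000, with leukocyte RNA hiding neither group.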